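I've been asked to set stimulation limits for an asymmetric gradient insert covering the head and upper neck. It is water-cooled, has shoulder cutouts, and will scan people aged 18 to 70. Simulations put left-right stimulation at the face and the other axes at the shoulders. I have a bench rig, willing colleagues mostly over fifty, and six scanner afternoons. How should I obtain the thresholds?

The convenient route would substitute both a setting and a population for the real ones. If a threshold depends steeply on something that the substitution changes, repeated measurements will just converge on the wrong value. A spot check on a less sensitive output could even make it look sound.

For me, the bench would leave head depth uncertain, and colleagues would skew old. If this insert behaves like a head-only design, both would probably push the left-right limit too high for a young, deeply inserted participant. The longer coverage and cutouts could change that, so it's only a suspicion.

Still, in asymmetric head gradients the face-stimulating axis can have a far lower threshold in the scanner than bench tests and simulations indicate, despite rough agreement elsewhere. It rises with age and by about 20 mT/m per centimeter footward, though that slope belongs to a single coil.

Left-right therefore gets first claim on my afternoons. I'll recruit 20–30 people across the full age range, use the actual RF coil at deepest insertion, and locate the glabella on localizers. I'll find first sensation at several rise times, then repeat 2 and 4 cm footward. A logistic fit with age and offset should show whether they matter here, and I'll base limits on young adults at full depth.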